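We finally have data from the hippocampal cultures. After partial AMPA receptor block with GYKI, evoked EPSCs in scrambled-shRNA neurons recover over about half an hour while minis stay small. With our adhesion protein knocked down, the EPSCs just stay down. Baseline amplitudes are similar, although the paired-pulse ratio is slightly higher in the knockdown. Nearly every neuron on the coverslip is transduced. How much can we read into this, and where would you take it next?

This is good evidence that the knockdown disrupts presynaptic homeostatic potentiation, provided GYKI shrinks minis equally in both groups and it holds across at least three independent cultures. With nearly every neuron transduced, you can't say which side needs the protein. The higher paired-pulse ratio hints at lower baseline release probability, but doesn't locate it either.

I'd first rescue with an shRNA-resistant construct to exclude off-target effects, and record knockdowns for half an hour without GYKI, since rundown could mask recovery.

Then transduce sparsely and record from knockdown cells receiving mostly normal inputs. Failure there indicates a postsynaptic requirement. If they recover, test pairs with only the presynaptic cell knocked down. For mechanism, compare EPSC variance and the readily releasable pool before and after GYKI.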